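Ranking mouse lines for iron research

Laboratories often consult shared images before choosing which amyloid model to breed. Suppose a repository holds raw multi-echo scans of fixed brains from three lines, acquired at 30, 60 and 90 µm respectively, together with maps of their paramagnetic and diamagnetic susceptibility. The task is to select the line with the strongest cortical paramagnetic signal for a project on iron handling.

Match resolution before ranking. In fixed amyloid cortex, larger voxels do not simply cancel both DECOMPOSE-QSM components: the paramagnetic mean climbs while diamagnetic magnitude drops. The 90 µm line could thus appear richest in iron through sampling alone.

Truncate the finer datasets in k-space to 90 µm without changing their fields of view. Then repeat unwrapping, background removal, per-echo inversion and decomposition, using identical physical kernel sizes. Smoothing the deposited maps cannot reproduce this bias, and no general correction factor is established. Rank the reprocessed means, and check the choice with ferritin staining.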